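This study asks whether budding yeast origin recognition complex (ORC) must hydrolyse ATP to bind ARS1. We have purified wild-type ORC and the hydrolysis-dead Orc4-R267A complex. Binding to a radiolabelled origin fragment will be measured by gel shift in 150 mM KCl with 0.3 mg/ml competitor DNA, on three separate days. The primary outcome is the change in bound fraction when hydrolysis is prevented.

The primary comparison will be wild-type ORC with ATPγS against wild-type ORC with ATP. We will calculate shifted/(shifted + free) from the single-ORC band, below saturation, and divide the ATPγS value by the ATP value on the same gel. We expect a ratio near one.

Orc4-R267A will not define the effect of hydrolysis. Although it looks normal in mild footprinting conditions, in our stringent buffer it lacks the roughly sevenfold stimulation of binding that ATP gives wild type. Its weak shift would therefore make hydrolysis seem necessary for binding.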